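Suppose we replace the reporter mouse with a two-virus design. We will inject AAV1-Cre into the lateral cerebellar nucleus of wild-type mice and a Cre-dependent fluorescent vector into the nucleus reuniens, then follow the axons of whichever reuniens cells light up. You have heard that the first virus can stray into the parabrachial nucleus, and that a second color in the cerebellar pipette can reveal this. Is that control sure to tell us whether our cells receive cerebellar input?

A cell in this experiment lights up when it holds the fluorescent vector and receives a little Cre, whichever neuron that Cre came from. In Ai14 mice, AAV1-eGFP-Cre placed in the cerebellar nuclei tends to infect some parabrachial neurons directly, even when the spot looks contained. Reuniens receives parabrachial input. Our design uses a different reporter, so that experience is a reason to check it.

And no, the second color cannot give you certainty. A trace of infection can supply enough Cre while leaving too little marker to see. It is still worth including, so here is how to proceed.

First, keep the volume small and aim dorsally, away from the superior cerebellar peduncle. That is workable, though it has not been shown to be better, and you may miss real targets. Even 120 nL, which covers most of the lateral nucleus, can reach the interposed, vestibular and cochlear nuclei.

Second, choose a marker that needs no Cre and does not cross synapses. Search those neighbors and the whole ipsilateral parabrachial nucleus for marked cell bodies. Parabrachial ones suggest leakage or retrograde uptake, while finding none makes leakage less likely. Inspect parabrachial targets such as the amygdala too, remembering that our Cre reporter is only present where we deliver it.

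Third, where direct infection is substantial, try dropping those animals and see whether reuniens labeling survives in the rest. Take no comfort from mere agreement among mice, because every injection can leak alike.

Finally, and this matters most, compare your result with conventional tracing and test the connection independently. Put a retrograde tracer in reuniens and look for cell bodies in the lateral nucleus. An established target like the red nucleus would need no such defense. For reuniens, we include the marker and call the input unresolved until the independent tracing supports it.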